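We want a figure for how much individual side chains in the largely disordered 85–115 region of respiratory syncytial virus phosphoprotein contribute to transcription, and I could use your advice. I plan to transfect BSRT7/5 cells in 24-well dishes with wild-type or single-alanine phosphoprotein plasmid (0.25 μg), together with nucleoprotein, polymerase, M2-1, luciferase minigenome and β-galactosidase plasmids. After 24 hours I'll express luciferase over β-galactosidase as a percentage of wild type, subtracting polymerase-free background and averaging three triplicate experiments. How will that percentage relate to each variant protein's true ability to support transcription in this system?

Consider what a transfected cell goes through. It takes up the plasmid mixture, and within hours its T7 polymerase drives production of the viral proteins and minigenome. P forms tetramers, chaperones nucleoprotein and joins the polymerase on encapsidated templates, after which luciferase accumulates until lysis. The cell has no wild-type P to mask a defect, and at 24 hours it should still be healthy and producing reporter. β-Galactosidase corrects for differences in delivery and general expression.

One concern is that the cell might make less of a variant or degrade it faster, which β-galactosidase would not reveal. To mimic a strong defect, P would probably have to fall severalfold. A single alanine in a largely disordered segment has no folded core to destabilise, leaves the tetramerisation domain intact and is expressed from the same vector. Such a loss is therefore unlikely, and a western blot of the weakest variants would confirm that. Disrupting a transient helix or a docking site for M2-1 or PP1 is a real functional effect, and one you want to count.

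The cell may also replicate the minigenome, so a variant that made fewer templates would give less luciferase too. However, the main nucleoprotein and polymerase contacts lie outside residues 85–115, whereas this region engages M2-1, which is needed for processive transcription and is dispensable for replication. Large effects here are therefore most likely transcriptional.

I would expect your percentage to track each variant's ability to support transcription in this system reasonably faithfully, without a large systematic bias. Tolerated substitutions should sit near 100%, partial defects should give intermediate values, and losses of essential contacts should approach background. Treat the values as activity over 24 hours at this plasmid dose, which need not scale with binding energy or add up across residues. The plan is sound as it stands.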